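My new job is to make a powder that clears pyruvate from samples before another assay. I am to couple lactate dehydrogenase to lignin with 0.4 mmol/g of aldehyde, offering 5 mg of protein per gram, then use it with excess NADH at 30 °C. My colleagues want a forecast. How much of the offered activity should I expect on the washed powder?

Any forecast based on linker chemistry alone assumes that the rest of the solid does nothing. Yet a big surface presents innumerable weak binding opportunities, and together they can be decisive. I think of microbes set in agarose before fluorescent labelling: the background rises and dim cells vanish, possibly because the supporting gel holds on to dye.

In my tube, the support is lignin and the thing held is enzyme. I expect the supernatant to lose almost all its activity. If I quoted that loss as the powder's activity, we would use too little powder and leave pyruvate in the samples.

Adsorption alone doesn't predict the damage, but lignin is known to be harsh. With aldehydes this sparse, recovery can be well under 1%, probably because open hydrophobic backbone inactivates enzyme more than extra tethers would. For my enzyme that is a suspicion to test. I will request carrier at about 1.5 mmol/g, load both identically and assay the washed solids, hoping for a few percent on the denser one. I will also pretreat a portion with borohydride and check whether it still captures enzyme without its aldehydes.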